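CD3, the standard badge of a T cell, can appear on natural killer cells that have touched activated T cells in culture. Anyone excluding CD3-bearing cells will then undercount killers. The general difficulty is that a lasting marker carries a cell's history, while we read it as a statement about the present.

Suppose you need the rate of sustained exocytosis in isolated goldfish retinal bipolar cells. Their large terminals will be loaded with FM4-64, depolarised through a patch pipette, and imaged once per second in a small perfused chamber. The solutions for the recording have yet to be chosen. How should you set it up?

Here the marker is dye, and the category it defines is "not yet fused". Membrane that fuses and comes back stained would be misfiled like the killer cells, so exocytosis would be undercounted. Those cells can be rescued by other markers, but our images cannot sort individual vesicles, so we must remove the misleading label.

FM4-64 has to leave before membrane retrieval, and perfusion alone may be insufficient. Evidence from different labs is mixed, and these terminals need checking directly.

1. After loading, wash with a β-cyclodextrin scavenger, Advasep-7 or Captisol, starting at about 1 mM.
2. Keep it flowing through the baseline and every depolarisation.
3. Record other terminals without scavenger to estimate the bias.
4. Repeat with scavenger and the faster-dissociating FM2-10. Accept the rates if it destains no faster, and otherwise improve clearance.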